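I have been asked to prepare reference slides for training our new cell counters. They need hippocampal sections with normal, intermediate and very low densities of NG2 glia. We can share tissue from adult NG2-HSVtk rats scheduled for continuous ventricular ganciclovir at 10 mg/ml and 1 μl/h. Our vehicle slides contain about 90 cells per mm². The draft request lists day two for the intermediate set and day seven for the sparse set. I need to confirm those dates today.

The usual reasoning would start from the fewer than 1% of these glia that divide at rest and conclude that plenty will survive two days. Its flaw is that the killing changes the division rate. Survivors proliferate to replace their neighbors, which makes them targets too. That response appears fast enough to draw in practically all of them within 48 hours.

I will start with the dose. Multiplying 10 mg/ml by 1 μl/h by 24 gives 240 μg a day, so I should expect about 85% to be gone after one day and more than 99% after two.

Next I need densities. Our baseline times the surviving fraction gives 90 × 0.15, or about 14 per mm², on day one. On day two it gives less than 90 × 0.01, which is under one. My supposedly intermediate slides would be almost empty. I am tempted to hedge toward a third surviving, but that would just bring the resting rate back into my estimate.

So I will move the sparse set to day two and request intermediate tissue from within the first day. Early loss is variable, so each slide needs its own count. We could also pilot a weaker solution with early collection, although even 0.5 mg/ml should leave almost nothing after a week.

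For the answer key, I will accept only cells with both NG2 and Olig2, which excludes pericytes and debris. I will label hemispheres separately and make sure Olig2-positive cells lacking NG2 have not increased. I will also request BrdU during infusion to test recruitment, plus drug-treated wild types and checks of pericyte coverage and barrier leakage. Trainees should be warned that many neurons will have died.

Findings elsewhere are mixed, so I will count the first brains before fixing the remaining dates.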